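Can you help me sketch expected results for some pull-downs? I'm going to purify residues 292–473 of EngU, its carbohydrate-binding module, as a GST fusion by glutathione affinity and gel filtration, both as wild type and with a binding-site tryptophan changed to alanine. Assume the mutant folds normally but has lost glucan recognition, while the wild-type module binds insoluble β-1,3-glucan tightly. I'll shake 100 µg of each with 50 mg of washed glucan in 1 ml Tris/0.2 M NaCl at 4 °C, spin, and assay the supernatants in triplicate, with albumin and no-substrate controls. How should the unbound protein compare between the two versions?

The mutant should leave much more protein in the supernatant than the wild type. As a rough sketch, expect the wild type to leave about 0–20% of its input unbound (0–20 µg/ml), and the mutant about 85–100% (85–100 µg/ml). Albumin should resemble the mutant, and the no-substrate tubes should retain essentially everything.

Each fusion is roughly 46 kDa, so 100 µg is only about 2 nmol. Fifty milligrams of glucan is a 500-fold excess by mass and should offer ample sites for a tightly binding module, carrying most of the wild type into the pellet. The mutant, folded but unable to recognise glucan, should stay in solution.

Could GST itself stick to the glucan and account for the depletion? It would have to bind strongly enough to pull down most of both proteins to obscure the comparison. GST is a soluble protein with no recognised glucan-binding site, and 0.2 M NaCl discourages weak electrostatic adsorption. Both constructs also carry the same tag, so any slight sticking would lower both readings and could not create the gap between them.

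Express each supernatant as a percentage of its own no-substrate control, and plot the triplicate means with their spread. You should see one low bar for the wild type and two high bars for the mutant and albumin, showing that the module binds the glucan and needs that tryptophan to do so.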